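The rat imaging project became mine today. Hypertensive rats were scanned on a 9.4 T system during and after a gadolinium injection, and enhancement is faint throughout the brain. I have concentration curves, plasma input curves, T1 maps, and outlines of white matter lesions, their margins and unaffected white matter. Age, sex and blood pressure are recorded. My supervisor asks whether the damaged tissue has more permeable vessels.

These curves arise from contrast still in plasma plus contrast that has crossed vessel walls. With slow leakage, Patlak fitting separates them into an intercept, plasma volume (vp), and a slope, PS. That slope is permeability times surface, so comparing it alone would confuse the amount of wall with its leakiness.

My main job is therefore to show the contrasts with and without vp.

1. I will clear cerebrospinal fluid from the lesion masks, dropping voxels with fluid probability above 0.05.
2. I will estimate PS and vp from each rat's region-averaged curves.
3. I will compare both across regions. Labs disagree about the direction of lesion vp, rim vp and rim PS, so I cannot assume any of them. Plotting PS against vp will show whether ranges overlap and trends are straight and parallel.
4. I will fit `mmrm(PS ~ region + vp + us(region | id), data = d)`, then drop vp and refit.
5. I will report regional vp, its effect and both sets of contrasts with confidence intervals.

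Four checks follow. I will split vp into each rat's mean and the regional deviation, and then add age, sex and blood pressure. Where resolution allows, I will match lesions to normal white matter using three equal-volume bands of depth, d_cortex / (d_cortex + d_ventricle), with each d the distance to that structure. Finally, I will refit with extended Tofts, since fitting itself may couple PS and vp.

The unadjusted contrast tells me about leakage per tissue volume. An excess that withstands adjustment points towards higher permeability, though it is not proof. Losing it would not clear the vessels, because vp is not surface: lesions can have fewer, wider vessels carrying more plasma for their wall area. For permeability itself, I would need to divide PS by an independent surface estimate.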